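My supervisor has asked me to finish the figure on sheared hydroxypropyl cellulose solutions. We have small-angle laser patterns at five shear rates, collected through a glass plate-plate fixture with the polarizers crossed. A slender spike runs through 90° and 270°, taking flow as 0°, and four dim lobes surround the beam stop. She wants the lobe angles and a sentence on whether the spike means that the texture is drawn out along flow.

I should image the empty fixture at several lower-plate rotations before writing that sentence, matching the beam position, polarizers, exposure, and gain. Glass and optics can make such a spike even through crossed polarizers, and one blank might land on a clear patch. I will turn the upper plate as well.

If a blank shows the spike, I will clean and rerun. Whatever artifact persists will be treated as missing data, using sectors sized from the blanks and held constant over all five rates. A single subtraction cannot reliably remove something that varies with plate angle.

Then I can profile intensity around a fixed ring outside the beam stop. Lobe angles go in only if all four peaks repeat, pair up about 180° apart, and tolerate small changes to the mask. Otherwise I will write "unresolved." The caption needs the control, artifacts, and excluded sectors.

The spike may still be real. If no blank has it, and it survives cleaning and reloading and responds consistently to shear, I will keep it as evidence of elongated micron-scale texture.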